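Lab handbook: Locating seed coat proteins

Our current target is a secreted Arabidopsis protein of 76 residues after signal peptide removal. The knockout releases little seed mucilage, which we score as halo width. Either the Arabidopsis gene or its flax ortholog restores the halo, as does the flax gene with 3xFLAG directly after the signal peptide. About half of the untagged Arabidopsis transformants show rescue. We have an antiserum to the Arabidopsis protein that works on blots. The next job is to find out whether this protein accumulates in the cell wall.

1. **Plan for the possibility that the Arabidopsis 3xFLAG fusion has no activity.** Copying the flax design is reasonable, but it creates an untested molecule. Rescue by both genes shows a shared function, while tag tolerance may depend on terminal packing, surface charge and processing, which can differ. The tag adds about 22 mostly charged residues to only 76. Expect less still if important residues lie near the junction.

2. **Clone the alternatives in the same round.** Make the desired fusion, one with a shorter tag such as a single Strep tag, and one tagged at the other end. Keep seed of the working flax fusion. No number of transformants will make up for an inactive design.

3. **Run a small pilot.** Use n = ln(0.05)/ln(1 − p) lines per construct, rounded up, where p is the fraction of untagged lines that rescue. At p = 0.5, five lines give at least a 95% chance of a rescuer if the fusion is equally active. Expand only after rescue appears.

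4. **Measure halos beside wild type, the knockout and the untagged complement.** Measurements reveal partial activity that a glance would miss.

5. **Check size and secretion.** When several lines secrete intact protein but keep mutant halos, change the construct. A clear wall signal does not validate it, because inactive protein can be delivered normally.

6. **If no Arabidopsis fusion works, image the functional flax fusion.** Call it a surrogate in the figure legend, since it is a different protein.

7. **Confirm the location with untagged Arabidopsis protein.** Fractionate wild-type tissue and blot with our antiserum, which only needs to recognize denatured protein. Include compartment markers and a cytosolic marker to reveal contamination from ruptured cells.

Evidence on how often a tag design fails to transfer is thin, and no level of sequence identity is known to be safe. The pilot settles the matter for your construct.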